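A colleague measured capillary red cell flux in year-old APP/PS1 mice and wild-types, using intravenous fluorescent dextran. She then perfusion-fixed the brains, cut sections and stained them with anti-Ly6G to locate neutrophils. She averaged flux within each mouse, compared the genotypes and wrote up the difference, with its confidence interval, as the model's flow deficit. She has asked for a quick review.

A straight genotype comparison can understate the deficit when mice receive anti-Ly6G before flow is recorded. Even a labelling dose may improve flow in amyloid mice alone, probably by reducing neutrophil adhesion. Evidence is sparse and varies between labs, so such experiments should check flow before and after injection.

Here, however, the antibody touched only fixed sections and could not have changed flow in the living animals. Her comparison is appropriate, with the mouse correctly used as the unit. She should report the deficit and its interval as written.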